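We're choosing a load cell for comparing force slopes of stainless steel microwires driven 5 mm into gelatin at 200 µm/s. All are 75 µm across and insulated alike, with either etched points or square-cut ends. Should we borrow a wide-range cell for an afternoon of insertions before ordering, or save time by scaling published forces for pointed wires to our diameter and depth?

Scaling assumes that differently shaped tools make a material give way in the same manner. But a soft solid may split readily before one tip and bunch up before another, and rubbing increases along a lengthening track. No single size factor covers all of that.

Your square-cut wires could therefore exceed the estimate, saturating the cell just where the slopes become interesting. Over 5 mm, drag might take the pointed ones beyond it too.

Borrow the cell. In agarose, over 1.5 mm, thin pointed polyimide tends to make straight cracks with almost no rise in force, while blunt tips can make conical cracks and slopes tens of times steeper. Friction can matter enough for lubrication to cut a probe's peak about eightfold. Labs disagree even in agarose, so for steel in gelatin these are suspicions to test.

Run both ends to the full 5 mm, and buy for the largest force with generous margin. Before explaining any slope, record withdrawal force and film the cracks. Try DiI at 2 mg/mL in ethanol, first confirming that it marks cracks in gelatin and leaves intact gel clear.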